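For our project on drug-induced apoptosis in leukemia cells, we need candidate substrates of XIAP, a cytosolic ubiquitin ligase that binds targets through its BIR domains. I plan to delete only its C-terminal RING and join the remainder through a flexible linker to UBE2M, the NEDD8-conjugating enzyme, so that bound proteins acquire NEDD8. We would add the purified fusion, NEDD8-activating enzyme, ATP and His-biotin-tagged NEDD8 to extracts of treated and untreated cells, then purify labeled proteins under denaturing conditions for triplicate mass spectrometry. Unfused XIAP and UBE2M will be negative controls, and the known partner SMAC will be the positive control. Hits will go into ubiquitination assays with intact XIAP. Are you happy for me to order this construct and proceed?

The design depends on the fusion keeping both target binding and NEDD8 transfer. Removing the RING leaves the BIR domains intact and removes XIAP's own ubiquitin ligase activity, which would otherwise consume lysines and promote loss of targets. It also removes RING-mediated dimerization, so some weak partners may be missed. That limits coverage without undermining a search for candidates.

Joining XIAP to the amino terminus of UBE2M deserves thought because, as a matter of background knowledge, that end docks onto the activating enzyme. The docking segment is retained, however, and a flexible linker should leave it accessible. The fusion also loses the amino-terminal acetylation that favours normal cullin modification, which is harmless for this purpose. A failure of charging or reach would show up as a failure to label SMAC.

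UBE2M may still label cullins, itself or bystanders, and endogenous enzymes will also use the tagged NEDD8. The unfused controls should account for most of this background, while denaturing purification removes proteins that merely associate with labeled ones. Deconjugating enzymes in the extract could lower the yield, but SMAC again provides a readout of whether useful labeling survives.

The BIR region is also a caspase inhibitor, so the probe could in principle suppress the process being studied. Here it is added after drug treatment and lysis, when the relevant cleavage and mitochondrial release have already occurred. Active caspases could clip some of the fusion in return, but that would mainly cost sensitivity and is unlikely to create convincing false partners. Released SMAC may compete for the BIR grooves, although added purified fusion should ordinarily supply ample sites.

Finally, labeling reports proximity, and some hits will be binders that XIAP never ubiquitinates. The planned assays with intact XIAP address exactly that distinction.

None of these possibilities is likely to defeat the experiment, and the existing controls cover the consequential ones. There is good reason to expect a useful, though incomplete, candidate list. The construct should be ordered and the work carried out as proposed.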